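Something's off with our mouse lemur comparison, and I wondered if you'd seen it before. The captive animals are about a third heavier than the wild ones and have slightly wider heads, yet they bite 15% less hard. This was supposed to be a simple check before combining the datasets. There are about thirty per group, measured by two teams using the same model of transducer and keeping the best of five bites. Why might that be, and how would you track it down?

My first suspect is a difference between the teams' methods, assuming each measured one group. A real difference is plausible too, since extra captive mass is often fat and a wider head needn't mean more muscle. I'd consider the causes in this order.

1. The setups may differ. Plate spacing, padding, tooth position or calibration can each shift readings by this much, even with the same model. Load both devices with known weights at the bite point, compare photographs of animals biting, and check that both teams applied any lever correction. Calibration errors can be corrected afterwards, but differences in gape or padding usually need remeasurement.

2. Captive animals may try less hard. A lemur used to handling often bites less defensively than one just trapped, and the best of five halfhearted bites is still submaximal. Look for more refusals, more scatter or maxima still rising at the fifth trial. Retest on another day, with animals fully warm and alert at the same point in their daily cycle.

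3. The groups may differ in age, sex or season. Colonies often contain old animals that would be rare in the wild, and bite force declines in old age. Compare prime adults within each sex, adjusting for head length rather than mass, which swings with seasonal fattening.

4. Captive jaws may really be weaker, perhaps from a softer diet. I'd accept that only after checking the others.

Start with a call between the teams, the weight check and a reanalysis of matched adults, which should take a day or two. If the gap remains, have both teams measure the same ten to fifteen captive animals with their own equipment, in balanced order on separate days. Disagreement estimates the team effect, while agreement points to motivation or biology.

Hold off on simple pooling meanwhile. If you can't cross-check, include dataset as a factor and state that captivity and team effects can't be separated.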